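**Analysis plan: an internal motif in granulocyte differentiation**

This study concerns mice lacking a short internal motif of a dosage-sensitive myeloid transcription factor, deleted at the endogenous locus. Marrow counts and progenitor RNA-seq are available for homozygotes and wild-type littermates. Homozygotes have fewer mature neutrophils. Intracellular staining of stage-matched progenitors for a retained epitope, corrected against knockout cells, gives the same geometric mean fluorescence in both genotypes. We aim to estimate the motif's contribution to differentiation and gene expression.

**Choice of comparison.** Homozygotes can understate a domain's importance when its deletion raises the factor's abundance, sometimes two- to threefold, because extra protein offsets weaker activity. That circumstance calls for deletion-over-null animals and selection of the genotype closest to normal protein level. Here, the staining shows that (mutant − null)/(wild type − null) is about one. There is no surplus to compensate, and removing a copy would risk introducing a shortage. We will therefore compare homozygotes with wild-type littermates, without further crosses.

**Cell counts.** We will compare absolute progenitor and neutrophil numbers, treating each mouse as one replicate and accounting for litter and sex. Effects will be reported as ratios with 95% confidence intervals.

**Expression.** We will analyze gene counts from matched progenitor populations using a negative binomial model with the same covariates, controlling the false discovery rate at 5%.

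**Interpretation.** Differences will be attributed to loss of the motif at normal protein abundance. Any additional deletion allele will receive its own protein measurement before this design is reused.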